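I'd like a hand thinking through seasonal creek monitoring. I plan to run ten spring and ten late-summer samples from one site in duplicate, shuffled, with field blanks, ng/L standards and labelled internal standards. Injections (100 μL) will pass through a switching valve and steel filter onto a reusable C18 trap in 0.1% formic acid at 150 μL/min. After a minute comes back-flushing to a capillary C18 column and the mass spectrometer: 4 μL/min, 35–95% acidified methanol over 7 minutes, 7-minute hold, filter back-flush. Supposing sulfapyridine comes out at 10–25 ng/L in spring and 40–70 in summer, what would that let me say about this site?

Trapping on C18 works best for fairly hydrophobic compounds in clean water, relying on the analyte staying put during loading and on little else accumulating. Sulfapyridine is rather polar and partly protonated in formic acid, so some could break through. However, loading is aqueous and lasts only 150 μL, little more than the injection itself. A labelled sulfapyridine added beforehand shares any loss, which would cost sensitivity without changing the ratio, and the ng/L standards show whether enough signal remains.

Creek water also brings dissolved organic matter and particles that clean standards lack. Seasonal differences in ion suppression would need to be roughly threefold and uncorrected to explain this result. Suppression may well be appreciable for a compound eluting early in the gradient, but the co-eluting label experiences it too. Fouling and carryover are similarly unconvincing explanations: the filter is back-flushed, shuffling spreads drift across both seasons, and the blanks would expose contamination of tens of ng/L.

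With clean blanks and spring values above the quantification limit, the result would support saying that dissolved sulfapyridine at this site was roughly three times higher in the late-summer samples than in the spring ones, with no overlap between the ranges. Less dilution of a steady wastewater input at low flow is a plausible explanation, since sulfapyridine is a metabolite of the drug sulfasalazine. Claiming a greater mass load would require stream-flow measurements, identifying the source would require upstream sampling, and calling the pattern annual would require further years.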